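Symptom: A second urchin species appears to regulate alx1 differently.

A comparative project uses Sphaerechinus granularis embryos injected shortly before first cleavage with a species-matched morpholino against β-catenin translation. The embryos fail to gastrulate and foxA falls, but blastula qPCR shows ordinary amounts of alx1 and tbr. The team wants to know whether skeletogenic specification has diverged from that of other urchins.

Likely cause: The block may have started after enough β-catenin had accumulated. Morpholinos stop new synthesis and leave existing protein alone. In Paracentrotus lividus, skeletogenic genes depend on β-catenin, yet only about 20 minutes of translation after fertilization lets them reach roughly control qPCR levels, even in animalized embryos. Unchanged expression after zygote injection therefore cannot establish divergence.

Action: Introduce the morpholino into eggs before fertilizing them. Compare these with untreated siblings and with siblings blocked at recorded times, starting minutes after fertilization. Verify that the morpholino silences a reporter carrying this species' target site. Assay alx1, tbr, foxA and gcm when controls reach late blastula and mesenchyme blastula, and examine tbr in situ for changes in cell number or position.

A gene lost only with the earliest block is dependent but needs little production time. Consider divergence only if expression survives a validated block begun before fertilization.

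Limit: The 20-minute value is known from one species. Establish your own window at your culture temperature, and choose sampling times by stage.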